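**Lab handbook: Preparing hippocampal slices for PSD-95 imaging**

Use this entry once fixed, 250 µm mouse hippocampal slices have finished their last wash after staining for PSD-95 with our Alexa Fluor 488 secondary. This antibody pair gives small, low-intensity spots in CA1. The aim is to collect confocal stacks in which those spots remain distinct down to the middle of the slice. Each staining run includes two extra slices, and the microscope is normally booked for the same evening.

1. **Do not default to RIMS.** Its 80-88% iohexol (Histodenz) suppresses fluorescence from xanthenes, including this secondary. Cutting the concentration saves signal, whereas other iodinated contrast agents share the problem.
2. **Mix OPTIClear.** Combine 3.2 g iohexol, 2.0 g N-methylglucamine, 2.05 mL 2,2'-thiodiethanol and a little water. Set pH 7-8 with HCl and fill to 10 mL. The added solutes restore the refractive index, leaving milder but real dimming.
3. **Soak for six hours at 37 °C.** Shake gently in at least triple the tissue volume so that the centre equilibrates.
4. **Validate on the extras before committing a batch.** The gain for synaptic spots is inferred, so test one slice per medium. Without changing settings, divide surface signal above background after soaking by that beforehand. Adopt the brighter medium provided mid-slice spots remain distinct.
5. **Mount in the soaking liquid and image that evening.** Match immersion times to keep slices comparable.
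6. **Move slices back to PBS.** Fluorescence declines if they are left in the medium.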